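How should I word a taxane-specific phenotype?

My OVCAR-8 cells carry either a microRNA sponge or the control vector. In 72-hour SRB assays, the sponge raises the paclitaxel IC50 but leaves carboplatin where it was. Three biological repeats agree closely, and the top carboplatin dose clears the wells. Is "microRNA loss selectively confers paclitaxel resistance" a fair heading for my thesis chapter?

Your data do not yet support "selectively." Carboplatin resistance can be invisible on day three and large, even around tenfold, by day five. The suspected reason is that damaged cells linger and SRB stains them as though they had survived. Agreement between repeats cannot exclude this, paclitaxel acts on its own schedule, and empty top-dose wells say little about delayed death near the IC50.

Repeat with parallel 72-hour and 120-hour exposures, three times independently. Extend the dilutions downward, seed lightly enough for untreated cells to grow throughout, and fix a plate at dosing so you can correct for growth rate. With each line normalized to its own untreated wells, calculate IC50(sponge)/IC50(vector) for each duration. Confirm any late separation by PARP and caspase-3 cleavage or by colony formation after washout.

This warning rests on a single cell line, so your curves may well stay together. Until you know, write: "Carboplatin response did not detectably differ at 72 hours, the only exposure tested."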